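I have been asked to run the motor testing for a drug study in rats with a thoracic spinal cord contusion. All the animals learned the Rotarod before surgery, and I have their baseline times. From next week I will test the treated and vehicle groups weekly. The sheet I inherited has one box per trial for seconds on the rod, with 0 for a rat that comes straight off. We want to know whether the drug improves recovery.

A latency measures ability only if the rat tries, and perhaps a third to a half may not, despite training. Scoring them zero would add variance and shrink group differences. Before testing, I will define an attempt as grasping with the spared forepaws and trying to stay on, recorded blind and separately from latency. Trying but failing immediately scores 0 s. Not trying after two rested retries leaves a blank. I will average attempts, report refusals by group, and reanalyse with refusals as zeros. The criterion is unvalidated, so a second rater will check videos.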